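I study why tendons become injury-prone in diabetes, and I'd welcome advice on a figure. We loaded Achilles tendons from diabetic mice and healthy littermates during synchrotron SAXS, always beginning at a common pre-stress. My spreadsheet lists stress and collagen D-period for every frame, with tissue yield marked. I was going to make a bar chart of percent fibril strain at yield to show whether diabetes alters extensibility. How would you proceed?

Plot the starting periods first. Heavy methylglyoxal glycation can take 1–2 nm off them, nearly as much as healthy fibrils lengthen before yielding, so your bars could mistake beginning shorter for ending longer. Whether diabetes causes a similar shift is uncertain, and your first frames will tell you.

If the gap is negligible beside the littermates' extension to yield, keep your chart. Otherwise, show absolute D at pre-stress and at yield, and compare stiffness as the steepest slope of smoothed fibril stress versus D, in MPa/nm. Move percent strain to a supporting panel.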